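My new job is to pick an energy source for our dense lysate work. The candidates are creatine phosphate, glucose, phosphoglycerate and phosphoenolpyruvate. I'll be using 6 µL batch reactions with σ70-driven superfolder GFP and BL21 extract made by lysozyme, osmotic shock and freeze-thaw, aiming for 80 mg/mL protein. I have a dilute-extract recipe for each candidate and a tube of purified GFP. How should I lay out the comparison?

It is tempting to run the four existing recipes with more extract and pick the brightest. But dense extract needs more nucleoside triphosphate (NTP) than dilute extract with all four sources, and their optima differ. Any single dose could make a good source look poor. With creatine phosphate, the standard dose loses some four fifths of the dilute yield. My money is on faster nucleotide use leaving energy regeneration short of adenine nucleotide, with magnesium binding as the outside chance.

First I'll measure the stock and work out the volume for a final 80 mg/mL, counting protein and leaving out RNA. My 1× NTP will be 1.0 mM ATP, 1.0 mM GTP, 0.67 mM CTP and 0.67 mM UTP.

Next comes creatine phosphate, at 80 mM with 0.4 mg/mL creatine kinase and 14 mM magnesium acetate. It gets 2× NTP, which about triples the yield and is as good as 3×.

The main work is the other three sources. I'll run each at 1×, 2×, 3×, 4×, 5× and 6×, all at the full extract concentration. I can't save material by optimizing in dilute extract, because extra NTPs inhibit there and I would choose the wrong dose.

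Each source also gets two reference tubes. One is 20 mg/mL extract at 1×, as a benchmark. The other is dense extract at 1× with reduced magnesium, to see whether that change is enough by itself.

For the readout, I'll separate unboiled samples by SDS-PAGE and compare the fluorescent bands with a dilution series of the purified GFP. That gets me away from the extract's strong background fluorescence.

I expect even the winner to do little or no better than its dilute benchmark. I'll rank the sources by their best yields and recommend the top one together with its NTP dose.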